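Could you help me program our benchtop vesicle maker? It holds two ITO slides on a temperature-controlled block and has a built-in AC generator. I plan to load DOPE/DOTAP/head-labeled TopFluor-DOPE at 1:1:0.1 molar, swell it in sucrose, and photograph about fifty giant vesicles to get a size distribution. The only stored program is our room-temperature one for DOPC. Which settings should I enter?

Change the block temperature first, and set it so that the chamber stays at 3 ± 1 °C throughout swelling. Your stored program will give no giant vesicles from this mixture, which carries about 5 mol% head-labeled dye. The instrument is still electroforming on ITO, so automation makes no difference to that. Plasma cleaning and a stronger, faster field without cooling yield only a few multivesicular objects that will not sink.

Clean the slides in nitrogen plasma, spread 15 µL of lipid at roughly 1 mg/mL, and dry under vacuum for 15 minutes. Assemble with a 1 mm spacer and fill with 150 mM sucrose. Enter a frequency and amplitude above your DOPC values, and a duration of three hours.

Afterward, transfer the sample into osmotically matched glucose over glass coated for 10 minutes with 1 mg/mL avidin. Allow 30 minutes at 20 °C, then count what has settled. Increase the amplitude with each cold run until you have your fifty vesicles, and save those settings as a separate program.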